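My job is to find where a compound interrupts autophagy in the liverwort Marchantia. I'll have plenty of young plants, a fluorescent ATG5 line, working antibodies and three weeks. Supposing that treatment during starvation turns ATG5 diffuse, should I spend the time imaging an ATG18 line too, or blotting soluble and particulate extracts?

Both imaging experiments would ask about attachment through something additional, namely enough molecules in one place to make a spot. If only that addition fails, attachment goes unreported. I'm reminded of DNA-based cortisol sensors that go quiet at certain temperatures while still binding, probably because the shape change they report no longer occurs.

For me the quiet state might be protein scattered over minute, stalled membranes. Two diffuse markers would then agree for the same misleading reason, and I'd announce a recruitment defect when the trouble came later.

In Arabidopsis, early proteins can lose their puncta yet persist or even accumulate in membrane pellets. I don't know that Marchantia does this, so I'll choose the blots. I'll fractionate uninduced, starved vehicle and starved compound samples, matching the imaging conditions. For each early protein I'll check the total, then divide the treated pellet's target-to-membrane-marker ratio by the vehicle's. ATG8 lipidation gets its own 13% gel with 6 M urea, starting around 30 minutes. I'll propose impaired recruitment or retention only if early proteins leave the pellet while totals hold.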